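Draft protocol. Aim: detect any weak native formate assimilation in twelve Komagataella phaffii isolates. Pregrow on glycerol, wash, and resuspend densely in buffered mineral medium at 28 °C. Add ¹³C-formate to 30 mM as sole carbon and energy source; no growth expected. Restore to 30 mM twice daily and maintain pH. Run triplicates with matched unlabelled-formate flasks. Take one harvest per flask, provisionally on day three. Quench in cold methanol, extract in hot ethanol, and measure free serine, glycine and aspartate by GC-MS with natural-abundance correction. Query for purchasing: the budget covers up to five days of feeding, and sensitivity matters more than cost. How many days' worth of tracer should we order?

The tempting answer is five days, since longer labelling usually improves sensitivity. That works when label accumulates in something stable, such as the protein of growing cells. Here the cells are not growing, and you are extracting free amino acids. These small pools generally turn over in minutes to hours, so their enrichment mostly reflects the recent balance between labelled synthesis and unlabelled supply.

Would that balance improve over days? Cells coming off glycerol may need time to adjust their enzymes, which argues against harvesting immediately, but I would expect that to take hours. After that, they face prolonged carbon starvation. Formate oxidation supplies some energy, yet biosynthesis is likely to slow while protein breakdown and stored carbohydrate keep supplying unlabelled carbon. Weak assimilation will barely label those large reserves. Serine and glycine enrichment could therefore plateau early and then fall, making a late harvest more likely to miss a real positive.

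Refeeding and pH control limit substrate depletion and alkalinisation, but they don't remove that starvation. Continued feeding also generates labelled carbon dioxide, which ordinary carboxylation can put into aspartate, so more label there would not by itself demonstrate direct formate assimilation. The unlabelled flasks correct the analytical background but cannot reveal a signal that has already faded, and neither can a single late harvest.

I am fairly confident that five days would buy no dependable gain, though less sure where the peak lies for each isolate. Move the harvest to about 24 hours, taking it an hour or two after a final top-up because a dense suspension may exhaust its formate between feeds. Order one day's worth of tracer, enough for the initial charge and two full top-ups in all 36 labelled flasks.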